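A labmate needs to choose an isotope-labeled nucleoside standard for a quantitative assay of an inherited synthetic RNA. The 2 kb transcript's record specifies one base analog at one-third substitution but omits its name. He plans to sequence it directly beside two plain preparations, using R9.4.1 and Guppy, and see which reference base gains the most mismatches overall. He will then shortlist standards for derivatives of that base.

The purchase depends on a base assignment that this analysis can get wrong. Biotinylated cytidine puts most of its extra mismatches at U, as pseudouridine does, so he could end up buying uridine standards for a cytidine analog. With m1A or m6A, the totals may look unmodified and give him no shortlist at all.

He should use the same reads position by position. For each site, he calculates mismatches / (matches + mismatches) and normalizes to the plain preparations. Subtracting their rate is a reasonable first try, with no formula yet established as best. He then sorts the sites and counts reference bases in the top and bottom hundred. The base overrepresented at the top is his candidate.

The support for this comes from a single template. He should therefore include a biotinylated cytidine version of his transcript, which must give C, and rank the plain preparations against each other, which must not give comparable enrichment. Failing either check means identifying the base by mass spectrometry.

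If both pass, he should shortlist by the ranked base and, since ranking cannot name the analog, confirm its identity before ordering.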